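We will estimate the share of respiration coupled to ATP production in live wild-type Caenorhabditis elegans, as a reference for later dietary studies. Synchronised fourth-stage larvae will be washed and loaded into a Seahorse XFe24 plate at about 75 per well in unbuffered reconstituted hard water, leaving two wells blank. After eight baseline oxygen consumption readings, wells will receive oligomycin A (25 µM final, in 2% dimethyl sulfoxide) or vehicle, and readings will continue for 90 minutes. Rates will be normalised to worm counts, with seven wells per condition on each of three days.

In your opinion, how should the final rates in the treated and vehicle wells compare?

Let's start with what the sensor sees, which is oxygen disappearing from the water. ATP-linked respiration, proton leak and nonmitochondrial oxidation all contribute, and we can separate out the first only if oligomycin reaches ATP synthase. If it never arrives, we get the same flat trace as if no respiration were coupled to ATP production.

In cultured cells it arrives within minutes. Here we have a bulky, hydrophobic molecule of about 790 daltons facing an intact wild-type cuticle. Swallowing offers another route, but pumping falls without food, and the drug must still get from the gut to muscle and other tissues. We need nearly complete inhibition throughout the animal, and 25 µM in 2% dimethyl sulfoxide is unlikely to achieve that in 90 minutes. This could hide essentially the whole effect.

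Residual bacteria could also consume oxygen, but after washing they should contribute little beside 75 larvae, and they would affect both groups.

We should therefore expect the final treated and vehicle rates to be about the same, with at most a small, slow extra decline under oligomycin. The calculated ATP-linked share would be falsely low and unusable as a dietary reference. We should instead titrate dicyclohexylcarbodiimide, a smaller ATP synthase inhibitor that enters intact worms, starting around 20 µM and using the lowest dose that gives a stable maximal fall, since it is less specific. Separate sodium azide wells would confirm that we can detect inhibition and estimate the nonmitochondrial floor.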